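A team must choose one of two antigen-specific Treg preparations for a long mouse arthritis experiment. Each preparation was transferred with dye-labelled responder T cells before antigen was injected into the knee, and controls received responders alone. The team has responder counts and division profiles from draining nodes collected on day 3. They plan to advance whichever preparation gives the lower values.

**1. Why might this rule select the weaker preparation?**

Antigen-specific Tregs seem both to limit division and to keep divided responders from leaving the node. A potent preparation could thus leave numerous dye-dim cells there, while a weak one lets them escape towards the joint. Precursor-corrected indices overlook those escaped cells too.

**2. Which data should decide the choice?**

Compare both preparations and controls on successive days, beginning with 3, 4 and 5, with three to five mice or more per group per day. Record absolute responder numbers and dye profiles in draining nodes, spleen, joint tissue and a non-draining node. Favour the preparation that reduces dilution and numbers across sites over time without increasing apoptosis. An early nodal excess should not disqualify it when spleen and joint counts are low.

**3. What should be verified before committing?**

Support for retention is indirect and limited to one infection model, so establish the arthritis timing with a responder-only pilot. The team can also repeat the ranking under daily FTY720, started just before challenge, confirming that divided responders scarcely reach the spleen. An advantage that survives this egress block probably reflects stronger suppression.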